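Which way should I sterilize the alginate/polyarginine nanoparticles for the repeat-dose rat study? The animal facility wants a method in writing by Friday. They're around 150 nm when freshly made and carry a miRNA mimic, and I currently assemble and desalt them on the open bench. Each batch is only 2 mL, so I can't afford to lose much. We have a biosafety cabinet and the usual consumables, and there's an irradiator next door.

I'd sterile filter the components and assemble aseptically in the biosafety cabinet. Finished 150 nm particles are close enough to the pore size that filtering could cost much of a small batch, while irradiation and autoclaving can damage both RNA and alginate.

For the facility, you could write: "Alginate, polyarginine, miRNA and buffer solutions are separately passed through sterile 0.22 µm low-binding PES filters. Particles are assembled, desalted and dispensed into single-use vials in a Class II cabinet using sterile, RNase-free, nonpyrogenic consumables, and used the same day. Each batch is checked for size and endotoxin, and a sample is retained. Three initial batches are cultured for 14 days in tryptic soy broth and fluid thioglycollate medium."

Desalting is the weak point, so sanitize the column according to the manufacturer's instructions and rinse with sterile vehicle. It can also create aggregates, so measure size afterward. Use 4 or 13 mm filters to limit losses. Buy low-endotoxin alginate, since filtration won't remove endotoxin, and aim below 5 EU/kg per intravenous dose. Include a spike recovery control because polyarginine can interfere with the assay.

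If aggregates appear or the facility insists on final filtration, try one batch through 0.22 µm PVDF and compare RNA content and size before and after. I'd accept about 80% recovery with a single population near the original size, and dose from the filtrate's RNA content. Start the cultures now and list the results as pending on Friday.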